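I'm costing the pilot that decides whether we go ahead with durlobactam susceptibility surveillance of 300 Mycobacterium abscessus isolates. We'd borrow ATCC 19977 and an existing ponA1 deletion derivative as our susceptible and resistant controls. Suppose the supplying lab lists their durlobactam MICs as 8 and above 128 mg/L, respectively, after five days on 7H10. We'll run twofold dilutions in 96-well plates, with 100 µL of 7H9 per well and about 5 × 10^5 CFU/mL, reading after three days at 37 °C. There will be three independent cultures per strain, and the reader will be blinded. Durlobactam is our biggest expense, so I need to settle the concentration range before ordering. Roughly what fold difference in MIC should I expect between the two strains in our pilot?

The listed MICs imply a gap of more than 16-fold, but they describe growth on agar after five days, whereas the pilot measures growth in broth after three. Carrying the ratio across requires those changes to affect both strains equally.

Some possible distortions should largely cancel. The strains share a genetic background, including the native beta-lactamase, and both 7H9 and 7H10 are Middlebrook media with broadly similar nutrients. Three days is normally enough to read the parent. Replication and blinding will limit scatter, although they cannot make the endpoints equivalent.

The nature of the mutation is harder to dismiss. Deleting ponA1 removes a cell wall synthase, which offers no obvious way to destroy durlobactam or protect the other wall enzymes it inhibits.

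Since the basis of the resistance is unclear, there is no ground for assuming that the change of format affects both strains equally. What matters for the purchase is whether the pilot could still be interpreted if it does not. Two matching broth MICs might mean a wrong strain, a faulty assay or resistance that depends on growth conditions, and three blinded replicates would not tell these apart. Logic exposes that weakness without saying how likely the result is.

Experimental evidence, so far limited, indicates what reasoning could not have supplied, which is that nearly all the resistance disappears in this broth assay. Surface growth is suspected to matter, but the explanation remains open. The working expectation should be no difference or a single doubling, with both MICs around 4 to 8 mg/L. Other broths may behave differently.

The decision about surveillance should therefore rest on five-day 7H10 agar dilution, where the controls do separate. A range of 1 to 128 mg/L in 0.5 mL wells takes about 0.77 mg for six series. Running the same cultures over that range in 100 µL of broth takes another 0.15 mg and will confirm that the format is responsible. An order of 2 mg covers both with room for losses.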